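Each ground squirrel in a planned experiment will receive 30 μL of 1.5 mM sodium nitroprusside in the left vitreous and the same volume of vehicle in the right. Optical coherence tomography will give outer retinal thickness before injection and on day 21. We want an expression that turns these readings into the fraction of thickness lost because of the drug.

Damaging nitroprusside doses can injure both of a squirrel's retinas. Let each eye's loss be L = 1 − final thickness/baseline thickness. Write b for loss from injection and time, d for drug damage on the left, and s for drug damage on the right.

Then L(left) = b + d and L(right) = b + s. Subtraction gives d − s, which vanishes when damage is equal.

Separate animals given vehicle in both eyes supply b alone. Randomize such a group, then subtract its mean loss from each side's mean to estimate d and s. Evidence about s is sparse, so measure and report it.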